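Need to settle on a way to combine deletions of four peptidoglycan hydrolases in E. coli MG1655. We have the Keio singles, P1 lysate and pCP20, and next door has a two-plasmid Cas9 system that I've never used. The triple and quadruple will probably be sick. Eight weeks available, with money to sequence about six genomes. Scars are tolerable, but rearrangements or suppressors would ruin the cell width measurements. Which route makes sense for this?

I would use P1 and pCP20, since you have everything and each round takes about a week. The main risk is Flp recombination between scars, which you can screen for.

1. Check the gene positions first. Genes within about 100 kb can cotransduce, restoring a wild-type allele, and nearby scars are more troublesome.
2. Verify each Keio allele by PCR and transduce it into clean MG1655, selecting on 25 to 30 µg/mL kanamycin with citrate. Build two independent lineages, leaving the most damaging deletion until last.
3. Introduce pCP20 at 30°C, cure at 42°C (try 37°C for sick strains), and confirm loss of both resistances. Recheck every deleted locus with flanking primers each round.
4. Leave the final cassette in unless polarity matters, sparing the quadruple a round of Flp and heat.
5. Freeze each intermediate immediately and avoid unusually large colonies. Try minimal medium or added magnesium if growth is poor.
6. Sequence the parent, both triples and three quadruples by week six, preferably with long reads to reveal rearrangements.

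Matching widths across lineages and rescue by complementation are your best evidence against suppressors. Borrow Cas9 only if loci are tightly linked or rearrangements recur, since it does not prevent suppressors. If the quadruple barely grows, build it with one hydrolase supplied from an arabinose-inducible plasmid, then deplete before measuring.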